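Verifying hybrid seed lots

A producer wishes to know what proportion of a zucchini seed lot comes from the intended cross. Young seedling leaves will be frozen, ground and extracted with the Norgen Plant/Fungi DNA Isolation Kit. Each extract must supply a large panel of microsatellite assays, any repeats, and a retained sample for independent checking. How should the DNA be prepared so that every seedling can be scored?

Zucchini is Cucurbita pepo, a squash whose young leaves give about threefold more DNA with this particular kit when lysis is unheated. The customary 65°C incubation therefore sacrifices roughly two thirds of the obtainable material, leaving less for repeating doubtful genotypes before a seedling is classed as hybrid or selfed. Avoiding that loss adds no expense and no degradation detectable on a gel. Lyse both seedling and parental powders for 10 minutes at about 25°C, complete the remaining steps as usual, and equalize DNA concentrations before amplifying the markers.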